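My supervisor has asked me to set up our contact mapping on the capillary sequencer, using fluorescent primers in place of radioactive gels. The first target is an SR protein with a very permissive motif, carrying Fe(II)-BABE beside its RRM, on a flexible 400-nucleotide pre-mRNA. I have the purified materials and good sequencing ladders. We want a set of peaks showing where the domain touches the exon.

The sequencer will faithfully report every cut, including those from weak sites exposed on naked RNA, so a purified mix may give crowded traces. I'll try 9% nuclear extract, 1 mM ATP and 20 mM creatine phosphate, with 0.9–1.2 µM conjugate on 0.1 µM RNA. Competing proteins probably block stray binding enough to repay the scavenging they cause. Since the evidence is slim, I'll also titrate without extract, divide normalized peak areas by matched mock-conjugated cysteine-free controls, and adopt whatever gives the best repeatable ratios.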